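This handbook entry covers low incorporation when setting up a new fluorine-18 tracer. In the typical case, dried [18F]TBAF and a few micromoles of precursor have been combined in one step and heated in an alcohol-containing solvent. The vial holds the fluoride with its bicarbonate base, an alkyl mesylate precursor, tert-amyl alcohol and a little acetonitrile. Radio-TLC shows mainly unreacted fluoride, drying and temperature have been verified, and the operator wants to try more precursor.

Conversion here arises from fluoride directly displacing mesylate. Stirring fluoride with copper for five minutes before adding precursor matters in copper-mediated aryl boronate labeling, where skipping it can halve conversion. This vial contains neither copper nor boronate, so proceed normally.

1. Combine and heat as before, because there is no copper complex to form.
2. Increase the precursor stepwise at fixed volume, because displacement speeds up with concentration.
3. Adopt the lowest amount that repeatedly meets your target, because excess complicates purification.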